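Hidden in the width of an electron resonance line are many tiny interactions with protons. When an electron hops between two sites, these partly average out. Analysts who fix the width at its one-site value therefore get poor simulations, and possibly a hopping rate that is too fast.

In carbon dioxide extraction of plants, yield climbs and then levels off. Weaker conditions can level off lower, perhaps because the tissue holds some product back. A model with one ceiling for all conditions blames the shortfall on speed, and promises too much from a longer run.

Both analyses reuse a value in circumstances that change it, and another parameter has to make up the difference.

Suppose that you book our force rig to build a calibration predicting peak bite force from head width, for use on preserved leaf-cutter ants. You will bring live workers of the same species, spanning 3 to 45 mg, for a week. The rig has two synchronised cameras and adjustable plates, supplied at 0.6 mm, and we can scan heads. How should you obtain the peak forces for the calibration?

Here too there is a value that is convenient to reuse, the opening angle at which force is greatest. It corresponds to the line width or the ceiling, and your calibration slope would make up the difference. Small heads open further on our plates, so a common curve tends to raise their forces most. The line would be too flat, understating the contrast between large and small specimens throughout your collection.

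We advise treating the optimal angle as dependent on size. It is estimated at around 65° in the smallest workers and 50° in the largest, so the wider bite may be the more favourable one. Those figures rest on modelling in one species, and you should establish your own.

Have one head scanned per size class, and bring at least eight workers within about 25% of its owner's mass. Change the spacing within every class, and use the films to standardise direction and leverage. Fit the optimum class by class, checking that any trend survives removal of sparse classes. Then divide each force by the fraction of peak expected for its size and angle, and regress these corrected forces on head width, using logarithmic axes.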